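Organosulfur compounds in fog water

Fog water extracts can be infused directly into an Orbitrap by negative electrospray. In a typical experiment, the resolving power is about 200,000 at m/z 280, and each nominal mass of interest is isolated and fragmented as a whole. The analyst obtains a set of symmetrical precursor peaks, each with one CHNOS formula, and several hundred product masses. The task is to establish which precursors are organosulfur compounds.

Before filtering fragments by subformula, match all measured precursor-minus-product differences against reference losses that include P, Cl and F. Start at ±0.2 mDa and adjust using standards. Peaks here are 1.4 mDa wide (m/R), so an apparent CHOS ion can conceal other compositions, whose losses a CHNOS filter would discard. Where losses contradicting a formula recur more often than decoy losses, flag the peak as possibly mixed or misassigned, reassign it with those elements, and check isotopologues or measure at higher resolution. How often this affects fog water is unknown.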